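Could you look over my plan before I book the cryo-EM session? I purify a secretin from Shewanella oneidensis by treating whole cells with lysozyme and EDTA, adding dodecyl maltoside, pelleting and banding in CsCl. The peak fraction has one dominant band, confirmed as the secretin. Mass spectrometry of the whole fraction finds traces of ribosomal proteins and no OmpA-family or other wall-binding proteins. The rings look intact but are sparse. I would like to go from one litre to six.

Adding lysozyme to whole cells is the standard route, and its weakness is that poorly accessible peptidoglycan may survive. The fragments can apparently hold OmpA-like proteins together in particles that copurify with a large complex and swamp it. When that happens, it is worth digesting the resuspended high-speed pellet after detergent lysis and pelleting again.

Your fraction contains no wall-binding proteins, however, and the secretin already dominates. A later digestion would have little to remove, while the warm incubation and extra spin could cost you material. Keep your protocol and scale it up.

1. Harvest the six litres at your usual cell density.
2. Increase buffer, lysozyme and detergent in proportion to cell mass, so extraction conditions stay the same.
3. Clarify, pellet and band as before, using extra tubes to avoid overloading the gradient.
4. Dilute the peak in detergent buffer and pellet it to remove CsCl.
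5. Resuspend in a small volume, since concentration is what your grids lack.

Check a gel and a negative-stain grid from the larger batch before freezing.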